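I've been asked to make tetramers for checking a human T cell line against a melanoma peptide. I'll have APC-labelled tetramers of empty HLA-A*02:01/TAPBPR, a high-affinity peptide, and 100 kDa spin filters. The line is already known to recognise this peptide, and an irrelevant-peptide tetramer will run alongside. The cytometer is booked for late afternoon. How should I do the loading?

Nonspecific sticking is the obvious worry, but the irrelevant-peptide control will reveal it.

What makes me pause is that the binding site comes with a protective partner attached. When such a partner leaves slowly, a short incubation gives a partly loaded reagent that no rinsing will mend. Mouse H-2Dd behaves like this: after an hour it still carries TAPBPR, and its staining EC50 is roughly 2.5-fold higher. It needs a night at 4 °C in tenfold peptide, followed by confirmation that the chaperone band is gone.

But that trouble depends on slow release, and my allele is HLA-A*02:01, which can let go of TAPBPR within an hour at room temperature. The quick routine therefore suits this job. I'll add a tenfold molar excess of peptide for an hour on the bench, block with biotin, wash with about 1,000 volumes of PBS, and keep my booking.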